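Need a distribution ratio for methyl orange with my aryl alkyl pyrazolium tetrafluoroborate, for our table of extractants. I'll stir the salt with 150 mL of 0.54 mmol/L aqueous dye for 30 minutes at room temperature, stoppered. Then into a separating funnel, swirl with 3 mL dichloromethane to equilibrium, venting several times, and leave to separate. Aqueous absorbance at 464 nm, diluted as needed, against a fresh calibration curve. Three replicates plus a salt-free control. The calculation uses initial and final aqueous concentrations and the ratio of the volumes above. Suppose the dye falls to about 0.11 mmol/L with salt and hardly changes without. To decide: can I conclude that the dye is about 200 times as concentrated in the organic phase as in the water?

Your arithmetic gives (0.43/0.11) × (150/3), or about 195, but it assumes that all 3 mL of dichloromethane remains as a separate phase. Dichloromethane dissolves in water at roughly 13–20 g/L, and you are adding only about 4 g. At equilibrium, 150 mL of water will take up roughly 2–3 g, or 1.5–2.3 mL. Evaporation into the funnel headspace and venting could remove a few tenths of a millilitre more. Very little water enters the organic layer to compensate, so you will probably have only about 1 mL left.

The aqueous volume changes by only about 1%, so your removal of about 80% holds. The distribution ratio, however, depends inversely on the organic volume. About 65 µmol of dye in 1 mL is 65 mmol/L, against the 21.5 mmol/L you would calculate for 3 mL. Replicates will share this error, and the salt-free absorbance will not reveal it.

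The pyrazolium salt could also precipitate the dye, and such a small organic layer might not redissolve it all. Solid on the glass or at the interface would be counted as extracted. I can't judge that from the absorbance, so check that both layers are clear and free of solid.

You therefore shouldn't report 200. If the missing dye is all dissolved in the dichloromethane, the true ratio is probably two to four times higher, roughly 400–800. Repeat with mutually presaturated phases, keep venting brief, and measure the recovered organic volume. Better still, use a less extreme phase ratio and assay a diluted aliquot of the organic layer directly, which gives you both the distribution ratio and a mass balance. Record the salt dose and phase ratio alongside the value in your table.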